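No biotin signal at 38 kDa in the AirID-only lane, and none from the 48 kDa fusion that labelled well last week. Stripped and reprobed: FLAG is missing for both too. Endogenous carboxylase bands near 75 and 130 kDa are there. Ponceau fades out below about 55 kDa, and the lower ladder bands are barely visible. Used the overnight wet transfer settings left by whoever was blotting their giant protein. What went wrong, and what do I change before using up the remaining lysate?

Your smaller proteins most likely blew through the membrane under the giant-protein settings. Losing the low ladder bands and Ponceau signal while keeping the carboxylases points to transfer, so your labelling may be fine.

For the repeat:

- Use fresh Towbin buffer (25 mM Tris, 192 mM glycine, 20% methanol) without SDS. Large-protein recipes often add SDS and cut methanol, both of which reduce retention.
- Transfer at 100 V for 60 minutes with an ice pack, or return to last week's settings.
- Use 0.2 µm membrane, wetting it in methanol first if it's PVDF.

Test this with ladder and a spare lysate, stacking a second membrane behind the first. Stain both with Ponceau and the gel with Coomassie. You want strong bands from 25 to 55 kDa on the front membrane and little on the back. If much still passes through, shorten to 45 minutes. If the low bands are weak on both, check for poor contact at the bottom of the sandwich, and that the ladder was resolved before transfer.

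Once that passes, run half your remaining lysate, with last week's positive sample if you have any. Check Ponceau before blocking, and probe FLAG and biotin on separate strips or fluorescent channels, since stripping loses protein and removes streptavidin poorly. The 38 kDa biotin band may stay absent, because unfused AirID labels itself little if at all, even when active. Judge the repeat by FLAG in both lanes and biotin on the fusion.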